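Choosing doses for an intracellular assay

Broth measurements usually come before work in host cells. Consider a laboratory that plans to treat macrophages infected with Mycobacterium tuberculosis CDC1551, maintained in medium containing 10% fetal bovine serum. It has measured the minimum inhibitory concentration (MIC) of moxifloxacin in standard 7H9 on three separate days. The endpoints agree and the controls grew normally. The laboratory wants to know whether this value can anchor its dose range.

With this strain, a broth MIC can mislead when the drug is a sulfonamide. CDC1551 lacks a working MetH, and vitamin B12, which host cells appear to provide, represses its other methionine synthase, MetE. The resulting block in folate recycling magnifies the effect of inhibiting folate synthesis. Sulfonamides therefore call for MICs without B12, with it, and with it plus methionine, beside a MetH-intact strain.

Moxifloxacin, however, inhibits DNA gyrase. It does not target folate metabolism, so those extra conditions are unnecessary and the existing MIC is a suitable starting point.

Take the median of the three measurements and prepare a series around it, such as 0.25, 1, 4 and 16 times the MIC. Check that uninfected macrophages tolerate each concentration. Plate lysates from treated and untreated infected wells at 0 and 72 hours, and calculate the change in log10 colony count for each dose.

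Interpret the curve in the usual way, allowing for drug uptake, protein binding and slower intracellular growth. The untreated wells account for how well the strain grows in these cells.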